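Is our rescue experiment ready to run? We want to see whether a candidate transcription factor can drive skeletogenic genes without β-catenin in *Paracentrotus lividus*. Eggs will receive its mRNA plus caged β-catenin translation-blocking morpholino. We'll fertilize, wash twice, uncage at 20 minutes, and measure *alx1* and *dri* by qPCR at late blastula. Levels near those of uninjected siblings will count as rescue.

Your design treats an input as absent although it gets a short head start. If the output needs very little of that input, it will stay high whatever else you add. Protein delivery to yeast peroxisomes is like this: it looks normal on about a tenth of the usual carrier, so successful delivery can conceal a serious transport defect.

For you, the β-catenin translated between fertilization and uncaging is that sufficient fraction. Even an inert mRNA would pass your test, and you would credit it with bypassing β-catenin.

So change the schedule first. In *P. lividus*, 20 minutes of translation gives these β-catenin-dependent genes roughly control expression, even when the embryos become animalized. Uncage before fertilization, and check that this silences a reporter bearing the target site. Add a group given morpholino with a neutral mRNA, and score rescue only when *alx1* and *dri* are lost in that group and restored by your candidate.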